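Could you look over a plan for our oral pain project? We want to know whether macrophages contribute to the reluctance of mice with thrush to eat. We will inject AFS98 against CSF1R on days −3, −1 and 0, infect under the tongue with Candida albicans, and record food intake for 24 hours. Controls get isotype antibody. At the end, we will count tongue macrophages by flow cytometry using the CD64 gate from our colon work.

A quick reading would credit any change in feeding to the loss of tongue macrophages that are probably still there. In the acutely infected tongue, four days of blockade largely removes Langerin⁺ dendritic cells (DCs), while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers. Your colon gate would reinforce the mistake, because these DCs are CD64-high and their disappearance would look like macrophage depletion.

Add Langerin to the panel, and use it with CD11b to divide live CD45⁺CD11c⁺MHCII⁺ cells. Include trypsin in the collagenase IV and DNase I digest to free the epithelial cells. Use Ly6C and CCR2 to set recruited monocytes apart, then compare bead-based counts with those of infected isotype controls. Loss of Langerin⁺ cells tells you the antibody worked.

The evidence for this pattern is thin and leaves room for partial macrophage loss, so let your own counts decide. Report any feeding difference as an effect of CSF1R blockade, which could also act through surviving cells or other organs.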